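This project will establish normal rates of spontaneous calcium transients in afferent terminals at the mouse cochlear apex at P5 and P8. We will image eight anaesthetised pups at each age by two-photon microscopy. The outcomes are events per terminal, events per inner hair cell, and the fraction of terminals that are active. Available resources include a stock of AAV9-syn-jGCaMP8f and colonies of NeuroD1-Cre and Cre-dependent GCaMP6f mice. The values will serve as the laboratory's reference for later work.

All reference values will come from the NeuroD1-Cre × GCaMP6f cross. Neonatal injection risks counts about tenfold lower despite the newer sensor, probably because weakly expressing terminals lose small transients in noise. Normalisation cannot repair that loss. As the cause is unconfirmed, any viral recordings will be checked against age-matched transgenics and reported separately as lower bounds.

We will require intact cochlear duct membranes and at least five minutes per field, covering pillar and modiolar sides. Defocused frames will be replaced, drift corrected and trace gaps interpolated. Terminals segmented by top-hat filtering and Voronoi-Otsu labelling will be allocated to the nearest hair cell.

An event is a peak in (F − F0)/F0, with F0 the baseline, exceeding twice the trace's standard deviation and 200 ms in width at half maximum. Rates are counts divided by duration, with peaks within one second merged for each hair cell. Active fractions will refer to visible terminals over a stated time.

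Pooled rates several times below one or two per minute will prompt inspection against brightness and noise before any developmental interpretation.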